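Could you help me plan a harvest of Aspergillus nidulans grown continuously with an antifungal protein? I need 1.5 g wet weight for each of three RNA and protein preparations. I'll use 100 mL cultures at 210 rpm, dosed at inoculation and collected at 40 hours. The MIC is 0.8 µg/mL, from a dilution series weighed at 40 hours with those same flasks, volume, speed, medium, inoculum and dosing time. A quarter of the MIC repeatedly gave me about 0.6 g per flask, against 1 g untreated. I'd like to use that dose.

An inhibitory concentration belongs to the culture conditions in which it was measured. That causes trouble when a static microplate MIC is used to dose spores in strongly shaken flasks, where a small fraction of it can prevent all growth. Your MIC and yields come from the very conditions you will harvest from, so go ahead with a quarter of the MIC.

1. Add the protein at inoculation to 0.2 µg/mL, which is 20 µg per flask.
2. Allow three treated flasks per replicate, since 1.5 g divided by 0.6 g is 2.5, rounded up. Allow two control flasks, with the same volume of protein buffer.
3. Start each replicate from its own spore preparation. Altogether you need nine treated flasks, six controls and 180 µg of protein.
4. At 40 hours, filter the cultures, pool them by treatment within each replicate, weigh them and freeze them promptly.
5. Confirm that the treated yield per flask is still near 60% of the control, then extract as usual.

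Your existing dilution series has already settled the dose, so no further range finding is needed.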